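When does losing an effect tell you what produced it? Fruit flies made to overexpress a protein in their clock cells may redistribute activity between day and night, while parental controls do not. However, unrelated proteins can cause the same shift, possibly by straining the cells' protein handling. The controls lack that strain too.

Similarly, a bacterial sugar-metabolism mutant may recover when arabinose induces a replacement gene, and fail to recover without it. Yet arabinose can restore the trait with no replacement gene present, for unknown reasons. Each control subtracts two things, while the conclusion mentions only one.

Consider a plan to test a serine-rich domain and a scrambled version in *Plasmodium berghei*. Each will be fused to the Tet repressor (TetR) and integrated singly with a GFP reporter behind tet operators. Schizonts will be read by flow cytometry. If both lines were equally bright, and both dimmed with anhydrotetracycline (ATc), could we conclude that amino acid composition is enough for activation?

Again the control subtracts two things, so an effect common to every construct can pose as a property of the inserts. The domain corresponds to the chosen protein or gene, and bound TetR to the accompanying strain or sugar. ATc removes both. Composition could thus be credited when neither insert does anything.

The fly remedy of substituting another protein transfers poorly, because a substitute peptide may itself activate. The closer model is the bacterium with sugar but no added gene. In *P. berghei*, TetR with no domain can drive the reporter, so build that line as a single copy, matched in locus, promoters and reporter, and check comparable expression. Compare untreated fluorescence across independent experiments. If both fusions significantly exceed TetR-only, a role for composition is supported. If all three are comparable, report no detectable contribution from either insert.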